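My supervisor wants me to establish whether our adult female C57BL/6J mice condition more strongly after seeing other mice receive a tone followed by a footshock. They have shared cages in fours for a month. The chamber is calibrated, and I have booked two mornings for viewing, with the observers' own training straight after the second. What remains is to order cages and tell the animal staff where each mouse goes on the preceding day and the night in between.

The usual instinct is to cage observers singly so that companions cannot dampen their fear, but that can backfire. C57BL/6J observers isolated from a day before viewing tend to freeze less, mainly during their own conditioning, which is exactly what I am measuring.

So I will order one clean cage per existing group and ask staff to move all four together 24 hours ahead. After priming and the first viewing, each female returns to those same companions. It is unclear which night alone does the harm, so I will avoid both. Individual cages are needed only for the roughly 15-minute wait after the second viewing.

Then come five tones and five pairings. I will compute the percentage of shock-free tone time spent immobile, treating trials 1–6 as socially learned fear and 7–10 as direct learning. Controls watching tone-only or unpaired sessions get identical housing and priming.

I am extrapolating from modest evidence in younger, mixed-sex groups. To confirm it in adult females, I would add isolated mice to every condition and test the housing-by-observation interaction.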